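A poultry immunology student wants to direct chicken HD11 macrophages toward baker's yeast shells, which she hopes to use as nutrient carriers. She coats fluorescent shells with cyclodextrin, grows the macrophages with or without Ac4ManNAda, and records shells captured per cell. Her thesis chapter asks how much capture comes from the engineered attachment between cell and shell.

Such counts arise when cells build the sugar into their surface glycans over a day or two and then meet the shells. Each count reflects both adamantane binding to cyclodextrin and the cell's own readiness to grip and engulf particles.

**Question 1. Why can't she simply subtract the unlabeled counts?**

Labeling may change that readiness. In RAW 264.7 cells, 48 hours with 400 µM Ac4ManNAda elevates CD11b and gives CD86 and F-actin levels resembling lipopolysaccharide (LPS) stimulation, with no cyclodextrin present. The evidence is confined to that mouse line and the mechanism is unknown, so she must test HD11 herself.

**Question 2. How should she find out what labeling does?**

She first tracks labeling and growth across doses and times. Any MTT decline needs equal-cell-number repeats and death stains, because it may reflect slower proliferation.

Next, omitting cyclodextrin, she compares vehicle and full reagent with amantadine and adamantanecarboxylic acid at up to 800 µM. Her sugar controls are dose-matched Ac4ManNAc and fivefold more ManNAc, which enters cells poorly. She uses 24 hours of 100 ng/mL LPS as a benchmark and checks her stocks for endotoxin.

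Using phalloidin and activation antibodies validated for chicken, she calculates treated divided by vehicle fluorescence by flow cytometry. Responses to free tags but not control sugars point to adamantane. She also runs a Griess assay before describing the cells as M1, since this activation can occur without nitric oxide.

**Question 3. Which comparisons answer her thesis question?**

The decisive experiment splits one labeled batch among plain, coated and amantadine-preblocked coated shells. Recognition equals coated-shell capture minus plain-shell capture. Blocking should erase much of it, though perhaps not all, because binding is reversible. Activation equals labeled minus unlabeled capture of plain shells. A dose-dependent rise in capture after pretreating macrophages with amantadine would support that interpretation.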